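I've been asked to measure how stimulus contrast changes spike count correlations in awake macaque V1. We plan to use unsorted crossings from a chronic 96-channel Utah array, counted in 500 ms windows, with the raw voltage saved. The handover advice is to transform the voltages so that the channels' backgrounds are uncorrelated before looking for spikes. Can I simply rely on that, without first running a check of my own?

Yes, for this question I can. The advice is to whiten across channels, and mine is the very preparation where it is known to work. Left unwhitened, these arrays give many crossings that coincide within ±0.5 ms despite the 400 μm spacing, along with broadly higher count correlations. Whitening gets rid of most of the coincidences and preserves rates and waveforms on most channels. Shared background voltage is a likely culprit and crosstalk is another candidate, but I needn't choose, since whitening can suppress both.

What matters most is the order. I have to transform the continuous signal before thresholding, because a list of spike times can't be whitened this way.

1. I'll run a third-order Butterworth high-pass at 300 Hz, forward and backward, then subtract the median across channels. That gives X, channels by samples.
2. I'll factor the channel covariance as C = EΛEᵀ and build the ZCA matrix W = EΛ^(−1/2)Eᵀ, regularizing eigenvalues close to zero. I won't assume the median has already done this job.
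3. I'll mark 3σ crossings in WX and recalculate C from X with those events left out, so that it describes the background. Then I'll rebuild W and apply it to the whole of X.
4. I'll detect crossings at 6σ of the whitened background and align each to its local minimum.
5. I'll throw out deflections beyond 20σ. If two minima lie within 0.2 ms, the lower one stays.

Would anything change my answer? It remains unproven that real submillisecond synchrony survives whitening, so a project about fine timing would need more care. Mine concerns counts over half a second. I should expect lower correlations than plain thresholding would give, and that drop is no reason to back out.

I'll make whitening part of detection for every session and compare contrasts on those counts.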